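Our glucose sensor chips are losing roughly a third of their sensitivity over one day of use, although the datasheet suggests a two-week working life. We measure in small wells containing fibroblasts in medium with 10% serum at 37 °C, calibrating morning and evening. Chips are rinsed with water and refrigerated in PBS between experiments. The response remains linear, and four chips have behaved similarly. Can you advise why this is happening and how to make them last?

The likeliest cause is serum protein fouling the membrane and slowing glucose entry, which lowers sensitivity while preserving linearity. Next is enzyme inactivation from warmth and the peroxide it generates. Datasheet lifetimes often assume clean buffer and gentler conditions.

To separate them, run fresh chips for a day at 37 °C in PBS with matched glucose, serum-free medium and complete medium, then calibrate all in the same buffer at the same temperature. Loss mainly with serum indicates fouling, while similar loss everywhere points to the enzyme. If only wells with fibroblasts are affected, look for cells growing on the sensor.

For fouling, precondition chips in complete medium for several hours, since the loss often levels off, and calibrate in medium afterwards. Reduce serum during measurements if the cells tolerate it, or ask the supplier about a protective membrane. For enzyme loss, move chips into glucose-free PBS between readings, as disconnecting them doesn't stop peroxide production. Rinse with PBS rather than water, avoid alcohol and proteases, and check whether the manufacturer recommends dry storage.

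If neither fits, try an external Ag/AgCl reference, since reference drift can also reduce the response. Meanwhile, the chips remain usable if you run a standard every two hours and interpolate the sensitivity.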